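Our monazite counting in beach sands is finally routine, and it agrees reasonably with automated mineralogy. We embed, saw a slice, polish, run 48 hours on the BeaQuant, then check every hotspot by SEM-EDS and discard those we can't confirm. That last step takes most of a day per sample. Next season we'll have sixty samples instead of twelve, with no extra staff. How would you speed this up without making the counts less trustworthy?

I'd stop confirming every hotspot and check only the doubtful ones plus a random audit. Your twelve finished samples can tell you whether that is safe.

- Sort the old hotspots by count rate and size, and see where the rejects fall. Faint spots are likely to include zircon and noise, while exceptionally hot ones may be thorite. Set acceptance rules on eight samples and test them on the other four.
- Script a plot of each spot's counts against time, and test whether it flags your old rejects. Real grains, including zircon, count steadily. Dust and electronic discharges tend to fade, while false spots from air pockets tend to rise for hours, then plateau. Pockets matter mainly in slices thicker than about 100 µm, so polish thinner if your grains allow.
- Keep checking ambiguous or merged spots, plus a random 10 to 20% of those accepted by rule and a few of those rejected. If the ambiguous class is large, subsample it too.
- Multiply each class's count by its confirmed fraction and carry that uncertainty into the result. About 60 random checks without an error put the error rate below 5% at 95% confidence.
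- Check the first sample from each new beach fully, and return to full checking wherever the audit fails.

Also put three reference marks on each mount, locatable in both images, so you can transfer hotspot coordinates to the SEM stage. A few seconds of EDS usually identifies monazite.

If monazite and the rejects overlap too much for rules, run automated EDS overnight on grains that are bright in backscatter. Finally, sixty runs means 120 detector days, so load several slices together if they fit.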